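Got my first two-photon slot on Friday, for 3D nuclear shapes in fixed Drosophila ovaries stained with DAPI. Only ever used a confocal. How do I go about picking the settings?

Start at about 750 nm, with a high NA objective matched to your mountant and the non-descanned detector with a blue filter around 460 nm. There is no pinhole to set, as excitation is confined to the focus.

Try 0.15 to 0.2 µm pixels, 0.5 µm z steps, a 2 µs dwell and two averages. Begin with a few milliwatts at the sample and increase until nuclei have clear edges without saturating, remembering that doubling power roughly quadruples signal. Ramp power with depth if deeper nuclei dim.

Scan a spare egg chamber twice, and reduce power or averaging if it fades by more than about 10%. Fixed DAPI may fade roughly in step with the signal collected, so check that trading power for extra averages helps before spending time on it. Mount with spacers so the coverslip doesn't flatten your nuclei, and expect some optical stretching in z, which a quick bead stack will reveal.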